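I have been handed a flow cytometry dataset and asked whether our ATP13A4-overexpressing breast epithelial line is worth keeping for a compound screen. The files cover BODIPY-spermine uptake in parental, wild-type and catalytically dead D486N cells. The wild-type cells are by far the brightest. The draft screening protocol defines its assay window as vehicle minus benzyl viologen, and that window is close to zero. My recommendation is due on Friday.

I should keep the line, because the gap between wild type and D486N shows transporter activity. The reference drug is my suspect. Benzyl viologen can suppress native uptake elsewhere without touching uptake driven by overexpressed ATP13A4.

I will redefine the window as wild type minus mutant and pilot methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake. Cells will get 10 µM for 30 minutes, then 1 µM probe for two hours. Before approving the screen, I want wild-type fluorescence to fall while mutant fluorescence and viability hold steady. I cannot equate MGBG with complete inhibition.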